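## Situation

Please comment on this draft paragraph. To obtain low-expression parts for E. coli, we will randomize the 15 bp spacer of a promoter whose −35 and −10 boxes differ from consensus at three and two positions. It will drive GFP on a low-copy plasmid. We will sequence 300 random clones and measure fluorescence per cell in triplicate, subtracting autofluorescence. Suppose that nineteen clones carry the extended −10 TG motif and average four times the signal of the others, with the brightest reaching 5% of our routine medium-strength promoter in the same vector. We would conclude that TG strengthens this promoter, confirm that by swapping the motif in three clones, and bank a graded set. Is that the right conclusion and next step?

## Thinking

The recorded quantity is background-subtracted fluorescence per cell. It depends on plasmid dosage, transcription initiation, message stability, translation and GFP accumulation, so the question is whether TG could track a fourfold change without strengthening the promoter.

The spacer lies upstream of the transcription start, so the variants should make the same message and translate it equally. Copy number changes or growth burden are implausible explanations with a shared low-copy vector and expression at no more than 5% of a medium promoter. Weak signals make the exact ratio sensitive to autofluorescence subtraction, but a common subtraction error cannot make one sequence class brighter than another.

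Biased sampling also finds no support. A specified dinucleotide at a fixed position should occur in one of sixteen random clones, or about nineteen of 300, as observed. Those clones have independently randomized remaining positions, so a shared passenger sequence is unlikely. An exceptional clone could inflate their mean, but the proposed swaps already test the motif against a fixed background.

Random sequence can also create a new promoter, which matters when the original is this weak. However, such promoters should arise at assorted positions in both groups. Their concentration among clones with TG exactly at the extended −10 position would require a coincidence, whereas the direct explanation fits established knowledge of sigma 70. It contacts that motif, and the extra contact is especially useful when the core boxes are poor. A 15 bp spacer is shorter than the usual 17 bp optimum, but every clone shares that handicap, and it makes a benefit from TG more plausible.

Finally, the low ceiling does not contradict activation. A promoter with five mismatches and short spacing can improve fourfold and remain weak, which is the purpose of this library. The claim is also properly limited to this promoter, and the banked parts will be chosen by their measured output.

The conclusion is very likely correct, and the next step is appropriate. Swap the motif in three clones and bank the graded set as drafted.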